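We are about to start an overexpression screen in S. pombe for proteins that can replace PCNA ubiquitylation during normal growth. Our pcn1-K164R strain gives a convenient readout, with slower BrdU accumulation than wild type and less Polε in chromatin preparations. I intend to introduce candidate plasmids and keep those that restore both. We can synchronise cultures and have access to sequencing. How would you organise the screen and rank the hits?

Change the host and readout first, or you will probably select proteins that prop up a defective clamp. Cells without the ubiquitin ligase Rad18 have close to normal bulk replication. Their bound Polε is not detectably reduced, nor is it in cells without the SUMO ligase Pli1. Rescuing your two defects therefore would not demonstrate replacement of ubiquitylation.

1. Build matched wild-type, rad18Δ, pli1Δ, K164R and rad18Δ K164R strains, and repeat your assays. Not every group sees the same pattern, so establish yours before screening.

2. Assess each phenotype individually, separating S-phase entry from progression. Accept it as a ubiquitylation readout only if it appears in both rad18Δ and K164R and is no stronger in the double. Set aside K164R-only defects as properties of the allele.

3. Screen in rad18Δ. Increased temperature sensitivity of a Polδ mutant meets the criterion and offers a plate assay. Include empty vector and the Polδ mutant with intact Rad18, to recognise plasmids that merely help the polymerase.

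4. Retest candidates in rad18Δ with normal Polδ, collecting synchronous BrdU time courses alongside vector and wild-type controls. Divide each dot-blot signal by the post-replication signal to obtain global progress, G.

5. Sequence the BrdU immunoprecipitates. In bins of about 300 bp, divide depth-normalised counts by unreplicated input. Multiply by G and divide by that bin's fully replicated value.

6. Fit a cumulative normal curve against G for every bin, and compare at G = 0.25, 0.5 and 0.75. Late stretches between origins should trail in the rad18Δ vector control. Rank hits by how well they close that lag.

7. Examine origin usage in hydroxyurea, since extra firing could imitate rescue.

8. Test whether the best hits restore chromatin-bound PCNA in late S phase and reduce single-stranded gaps, using S1 digestion or labelled gap filling.

9. Confirm that they have not restored ubiquitylation. Use denaturing extracts, because native ones lose it.

Hits might help retain PCNA while Polδ finishes Okazaki fragments, but that explanation is still a model.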